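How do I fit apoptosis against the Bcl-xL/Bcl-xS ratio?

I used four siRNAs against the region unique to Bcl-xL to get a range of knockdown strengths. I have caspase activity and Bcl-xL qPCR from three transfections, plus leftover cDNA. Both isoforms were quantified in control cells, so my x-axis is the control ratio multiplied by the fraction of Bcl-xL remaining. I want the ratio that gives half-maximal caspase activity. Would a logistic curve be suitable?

Fix the x-axis before choosing a curve. Your calculation assumes Bcl-xS stays at 100%, but an siRNA against one isoform often reproducibly changes its siblings. They usually move less than the target, and can go up with one siRNA and down with the next. That could reorder your points and displace the midpoint, and no single correction factor would repair it.

Run Bcl-xS qPCR on every leftover sample. Using 2^(−ΔΔCt) against your non-targeting control, call Bcl-xL T and Bcl-xS S. The correct x value is the control ratio multiplied by T/S.

Suppose, for illustration, that one siRNA gave T = 0.3 and S = 0.75, and another gave T = 0.4 and S = 1.25. You would rank the first as more skewed, yet their ratio shifts are 0.40 and 0.32.

There is no established range for S, and it may be unchanged, so check whether shifts recur beyond control variation. Then plot caspase activity against T and S separately as well as the ratio. Four siRNAs will constrain a midpoint only loosely, and off-target toxicity remains possible.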